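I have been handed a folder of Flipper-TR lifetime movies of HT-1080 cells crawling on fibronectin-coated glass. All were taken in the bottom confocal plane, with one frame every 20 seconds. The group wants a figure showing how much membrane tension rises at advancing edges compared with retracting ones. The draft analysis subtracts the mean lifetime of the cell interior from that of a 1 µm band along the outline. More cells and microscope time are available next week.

That 1 µm band sits where the slice catches unattached membrane curving up from the glass. Adhered membrane reads about 0.25 ns shorter than free membrane, so I should expect a 1–2 µm high-lifetime rim regardless of actin. The draft would exaggerate protrusions and make retractions look tense.

What I need is the profile beyond that rim. I will sort sectors into advancing, quiet and retracting at ±0.2 µm/min, then bin lifetime inward to at least 10 µm. A reference at 5 µm would still be inside the gradient.

Next week's priority is shape-matched cells, ideally micropatterned, arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Their profile flattens where the rim ends, and I can calculate Δτ(d) = τ_untreated(d) − τ_arrested(d) at each distance d. I will also segment the upper membrane, about 3 µm higher, to measure our own offset.

Until then, I will fit slopes without the outer 2 µm. Protrusive tension should give a long, roughly linear decline, while retracting sectors should settle onto a low plateau.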